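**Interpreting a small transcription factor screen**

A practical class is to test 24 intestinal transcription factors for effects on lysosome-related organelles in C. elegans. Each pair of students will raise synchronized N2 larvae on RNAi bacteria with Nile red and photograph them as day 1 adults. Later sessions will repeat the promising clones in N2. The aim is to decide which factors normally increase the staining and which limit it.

Begin by comparing the strain being measured with the strain the conclusion is about. When a screen uses the RNAi-enhanced mutant eri-1(mg366), its Nile red results cannot simply be transferred to wild type. Many effects become weaker, and some become opposite, which makes a wild-type retest necessary. The class, however, takes every measurement in wild-type animals. The standard analysis applies, and adding a second strain is unnecessary.

Use one exposure setting throughout, chosen to avoid saturation. Subtract the background, average the animals on each plate, and divide by the mean for empty vector from the same session. A pgp-2 RNAi plate should give a ratio well below one, showing that feeding and detection are working. Repeat candidates in four independently grown populations. Score arrested animals and those with damaged guts separately, since transcription factors needed for intestinal development can affect staining indirectly.

Among healthy animals, conclude that a ratio consistently below one identifies a candidate factor that promotes staining, and that a ratio consistently above one identifies a candidate that limits it.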